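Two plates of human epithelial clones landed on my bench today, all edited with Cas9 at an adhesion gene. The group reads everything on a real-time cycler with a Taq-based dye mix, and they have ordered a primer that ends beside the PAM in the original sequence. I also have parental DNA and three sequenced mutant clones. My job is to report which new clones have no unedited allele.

The usual approach is to run the default program and reject every clone that amplifies, but Taq at standard magnesium can amplify alleles with small indels too. Reading fluorescence doesn't change that chemistry, so I could reject real knockouts.

I'll first make a 400–500 bp outer product and put equal amounts into the inner reactions. My controls must include a one-base indel with no wild-type allele.

Then I'll test two things together. One is an annealing gradient including Tm +4 °C. Heat can suffice over 16–30 cycles, but reports conflict, so I need to see my own mutants stay flat. The other is MgCl₂ from 0.75 to 1.5 mM, in 0.05 mM steps through 0.8–1.0, where discrimination can last 40–45 cycles. That means building a dye mix from magnesium-free buffer, with dNTPs fixed at 200 µM.

I'll accept conditions where triplicate wild-type wells rise and mutants don't, then see whether a 1% wild-type spike registers. Clones with an outer product and a flat inner curve get sequenced.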